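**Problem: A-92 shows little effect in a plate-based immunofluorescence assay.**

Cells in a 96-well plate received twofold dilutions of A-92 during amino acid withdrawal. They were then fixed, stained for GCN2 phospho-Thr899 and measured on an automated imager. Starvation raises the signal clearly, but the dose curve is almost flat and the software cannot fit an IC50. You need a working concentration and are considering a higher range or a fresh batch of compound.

The compound may already be working. Whatever instrument reads it, Thr899 autophosphorylation can survive A-92 doses that block eIF2α phosphorylation, and higher doses can stress cells themselves.

Repeat the dilutions in starved and fed wells, including vehicle controls, and stain for phospho-Ser51 and total eIF2α. Select the lowest concentration that holds their ratio near the fed vehicle value in starved wells without increasing it in fed wells. Keep that concentration even if Thr899 stays bright. Experience across laboratories is mixed, so verify the suppression against GCN2-depleted wells.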